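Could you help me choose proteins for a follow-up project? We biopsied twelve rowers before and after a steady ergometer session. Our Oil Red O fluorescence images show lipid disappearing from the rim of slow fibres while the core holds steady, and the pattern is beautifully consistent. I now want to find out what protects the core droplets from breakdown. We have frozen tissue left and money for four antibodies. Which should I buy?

Hold the order until you know that the core is spared. Oil Red O overweights the rim and can miss central losses that BODIPY 493/503 reveals. Your consistency offers no protection, because every section shares the stain. You could spend the budget explaining an artefact.

1. Cut spare tissue, placing each rower's two samples on one slide. Fix it and label laminin and fibre type.
2. Apply BODIPY for 20 minutes in the dark. Image by the next day with 488 nm excitation, recording your emission window.
3. In 13 or more fibres per type per sample, compute 100 × stained area / region area for rim and core. Keep thresholds uniform and try rims of 2 µm and 5 µm.
4. Test the region-by-time interaction.

If both regions lose similar proportions, choose antibodies that address breakdown across the whole fibre. If the core still looks spared, your idea is better supported. The dye evidence is thin and BODIPY is not proven unbiased, so electron microscopy would be a worthwhile check before a long project.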